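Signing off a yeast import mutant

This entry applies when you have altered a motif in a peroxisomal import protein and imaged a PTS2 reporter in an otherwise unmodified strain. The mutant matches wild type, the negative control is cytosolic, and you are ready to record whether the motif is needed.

Retest with less Pex7 before recording any motif as dispensable.

1. Repress Pex7 about tenfold with a tetracycline-responsive riboswitch, because surplus carrier can cover a defect.
2. Confirm that wild type still imports and that immunoblots show matched levels, so that depletion alone cannot explain a difference.
3. Compare organelle-to-cytosol fluorescence at both levels, including a PTS1 control. A new gap confined to PTS2 reveals a hidden contribution.
4. Compare organelle-pellet Pex7 with total Pex7 in both strains at native expression, because carrier can be trapped while cargo arrives normally.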